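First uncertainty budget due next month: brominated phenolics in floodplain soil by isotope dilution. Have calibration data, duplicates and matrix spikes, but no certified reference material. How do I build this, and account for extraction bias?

Build it top down, combining within-laboratory precision with the uncertainty of bias. Nordtest TR 537 has worked examples and accepts spikes in place of a reference material.

Work in relative standard uncertainties for each analyte. For precision, divide each duplicate difference by its pair mean, take the root mean square, and divide by √2. Aim for at least eight separately extracted pairs. If pairs shared a batch, add between-batch variation from your QC results in quadrature.

For bias, take the root mean square deviation from 100% of at least six isotope-corrected spike recoveries, and combine it with the uncertainty of the amount spiked. Combine precision, bias and calibrant concentration uncertainty in quadrature, then double for about 95% coverage. For example, 10%, 8% and 3% give an expanded uncertainty of 26%. Calibration scatter is already in between-batch precision. Near the quantification limit, quote an absolute uncertainty.

Extraction needs its own term, because aged residues extract less readily than labels or fresh spikes. Re-extract three to five contaminated soils under stronger conditions with fresh label. If the extra yield is small, divide that fraction by √3 and include it. If it is substantial, improve the extraction, or correct for it and include the correction's uncertainty.

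Start those extractions now, and state in the report that bias was assessed without a certified material.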